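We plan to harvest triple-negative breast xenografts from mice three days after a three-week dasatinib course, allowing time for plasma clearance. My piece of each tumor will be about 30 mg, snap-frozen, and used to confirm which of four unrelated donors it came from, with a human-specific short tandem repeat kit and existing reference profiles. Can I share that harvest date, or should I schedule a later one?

Best answer: Mouse stroma is what most people would ask about, but your human-specific primers deal with that.

A short gap after lengthy treatment does catch the eye, since clear plasma doesn't guarantee recovered tissue. Weeks of dasatinib can leave Src family kinases and other targets underphosphorylated for one to three weeks, by an unknown mechanism. Anyone taking your day-three tumors as a signaling baseline could underestimate normal activity.

For that to spoil a result, though, the readout has to depend on the tumor's signaling state. Yours is the length of DNA repeats. Phosphorylation may well be suppressed in these samples, but that cannot turn one donor's alleles into another's, and waiting would give you the same identification.

Keep the shared harvest date. Extract DNA as usual, run the kit with its ordinary controls, and match each profile against your four references.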